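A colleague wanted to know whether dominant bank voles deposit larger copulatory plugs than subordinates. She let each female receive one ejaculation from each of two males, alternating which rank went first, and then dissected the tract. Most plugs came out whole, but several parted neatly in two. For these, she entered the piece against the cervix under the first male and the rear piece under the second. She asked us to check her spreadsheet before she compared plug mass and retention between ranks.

The entries for the two-piece plugs need to change, because a neat break need not fall between ejaculates. In bank voles, the cervical piece can contain material from both males, while the rear piece is only part of the second male's plug. Her rule would then subtract mass from the second male and credit that same mass to the first. Weighing reveals neither this amount nor how much of the first plug was lost.

She should keep each piece's position and mass, and their total, but enter both males' plug masses as missing wherever mixing is suspected or confirmed. She should exclude those matings from the individual mass analysis and report their number. They can stay in the retention analysis, marked unconfirmed if judged by appearance.

To compare ranks, she should rest each male for at least a week and weigh his plug from a single mating. Seminal vesicle mass is an alternative, once she has checked that it predicts single-male plug mass in her colony.

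Her intact plugs probably belong to the second male, but plugs can fuse. Confirming origin would require a further round with labelling:

1. For at least 40 days, feed one male a diet with half its lysine carbon-13 labelled, and feed his rival a matched unlabelled diet.
2. Sample both ends of intact plugs and both halves of every separate piece.
3. Digest with trypsin, run mass spectrometry, and select an abundant plug peptide that has one lysine and occurs in every sample.
4. Calculate the labelled male's share as H / [r(H + L)], where H and L are the heavy and light peak areas and r is the heavy fraction in his own protein. Confirm from single matings that r is about 0.5.
5. Check that other plug peptides agree.

Composition can vary along a plug, so a local share times total mass will not reliably restore the missing values. The evidence on mixing is also too thin to supply a correction factor.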